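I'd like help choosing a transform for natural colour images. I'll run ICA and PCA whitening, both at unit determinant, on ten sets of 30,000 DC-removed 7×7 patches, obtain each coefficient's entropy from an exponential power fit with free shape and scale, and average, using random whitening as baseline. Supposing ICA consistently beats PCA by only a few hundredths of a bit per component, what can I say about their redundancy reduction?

Redundancy, measured as multi-information, is the sum of the marginal entropies minus the joint entropy. A transform with unit determinant leaves the joint entropy unchanged, so the difference in mean marginal entropy between ICA and PCA equals their difference in redundancy per component. This requires discarding the null directions created by DC removal and defining both determinants in the same remaining subspace, which has 144 dimensions if each channel's mean is removed.

One concern is that the exponential power family is symmetric and may fit some coefficients imperfectly. A maximum likelihood fit overestimates entropy by the divergence between the true and fitted distributions, and this error could differ between transforms. However, these coefficients are mostly unimodal, nearly symmetric and heavy-tailed, which a free shape parameter describes well. The differential error is plausibly around a hundredth of a bit or less, as a rough estimate. That could shift the exact gap, but concealing a large ICA advantage would take errors of tenths of a bit.

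A second concern is the denominator for any percentage. Random whitening already removes all second-order correlations, so gains over it measure only the benefit of choosing a rotation. ICA could claim a sizeable share of that modest gain while adding very little to the total reduction from raw pixels, which for strongly correlated colour data is roughly a few bits per component. This affects the wording, but leaves the absolute gap intact.

The supported conclusion is that ICA removes consistently, but only slightly, more redundancy than PCA whitening. A gap of 0.03 bits per component amounts to about 4 bits per patch, or roughly one percent of the total reduction. Neither representation is thereby shown to be independent, since dependencies such as shared local contrast survive both. For redundancy reduction on these patches, PCA is nearly as good and cheaper, while ICA is preferable if that last increment matters.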